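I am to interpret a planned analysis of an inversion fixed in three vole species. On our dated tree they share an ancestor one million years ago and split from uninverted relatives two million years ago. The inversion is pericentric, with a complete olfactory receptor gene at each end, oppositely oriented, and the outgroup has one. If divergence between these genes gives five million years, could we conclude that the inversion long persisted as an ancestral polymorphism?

That conclusion would rest wholly on a gap between two dates, one of them borrowed from an associated feature. If the feature came first, such a gap opens by itself, and any story told to fill it may describe nothing.

Five million years would be the age of the receptor duplication. The copies could have spent three or four million years as neighbours on an uninverted chromosome, and I would be mistaking that time for a long-lived inversion polymorphism. Such polymorphism is possible, but this result wouldn't establish it.

Fly inversions break between old tandem duplicates often enough that I can't wave the idea away as an extra step. The outcome passes for staggered-break repair, and a single-copy outgroup may simply predate the duplication. For voles this is only a suspicion, though intact genes from a family known for tandem arrays strengthen it.

I would report one to two million years from the species distribution, and five as an approximate maximum. Then I would check the nearest noncarriers for side-by-side copies and place the duplication on a gene tree. I would reopen the case for an older inversion if aligning the two ends revealed shared intergenic DNA and truncated genes, pointing to a common origin for both changes.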